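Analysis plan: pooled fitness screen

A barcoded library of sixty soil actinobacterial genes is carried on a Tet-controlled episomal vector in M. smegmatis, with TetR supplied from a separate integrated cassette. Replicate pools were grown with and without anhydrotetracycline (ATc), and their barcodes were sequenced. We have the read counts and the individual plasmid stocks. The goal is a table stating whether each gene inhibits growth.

We will transform every plasmid individually into a host lacking TetR before finalizing the table. Barcode depletion reveals only genes whose induced protein level is enough to slow growth. ATc can leave TetR partly active, even at high doses, so real inhibitors may look neutral at any sequencing depth.

1. One batch of repressor-free cells will receive equal DNA amounts, with empty vector, known inhibitor and no-DNA controls.
2. The same stocks will enter TetR cells without ATc, where normal yields establish DNA quality.
3. From dilutions on selective agar, we will calculate relative efficiency as construct colonies per microgram divided by empty vector colonies per microgram in the same host.
4. Ratios below roughly 0.01 in independent repeats will be positive. Tenfold losses alone are unconvincing. This cutoff has narrow support, so our replicates will guide adjustments.

Reproducible depletion or transformation failure will establish inhibition, and genes detected only without TetR will be flagged. Those normal throughout, with promoter and insert verified in repressor-free colonies, will be listed as non-inhibitory at the expression achieved.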